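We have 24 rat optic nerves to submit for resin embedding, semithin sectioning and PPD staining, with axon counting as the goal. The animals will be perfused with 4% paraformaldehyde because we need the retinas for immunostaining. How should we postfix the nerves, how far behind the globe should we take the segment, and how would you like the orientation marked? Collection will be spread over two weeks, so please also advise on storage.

Postfix the nerves in 2.5% glutaraldehyde with 2% paraformaldehyde in 0.1 M cacodylate or phosphate buffer, pH 7.4, for 24 to 48 hours at 4°C. Your paraformaldehyde perfusion is fine, provided the nerves reach glutaraldehyde promptly to preserve the myelin.

1. Dissect without pulling on the globe or gripping the segment, because stretching and crushing mimic degeneration. Opening the skull and orbital roof gives the gentlest access. Separate the eye first, and keep glutaraldehyde and contaminated tools away from the retinas, as it causes autofluorescence and masks epitopes.
2. With a fresh razor blade, take a 3 mm piece running from about 1 to 4 mm behind the globe. The counting level should be about 2 mm behind the globe in every animal, beyond the myelination transition. Fix the remaining nerve as a spare.
3. Cut the globe end square and the brain end obliquely, and note this on the submission form. If you want to map regional loss, add a superior stripe of tissue dye before freeing the nerve. Osmium can hide dye, so also make a shallow superior nick away from the counting level.
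4. Immerse each nerve immediately in at least 2 mL of fresh fixative made with EM grade glutaraldehyde. Use one vial per nerve with a masked code, and keep a separate record of animal, side and date.
5. After the same fixation time for every nerve, rinse three times for ten minutes and store in the same buffer at 4°C. Two weeks is fine, with a weekly buffer change. For longer delays, hold them all in buffered 1% glutaraldehyde. Avoid freezing or alcohol, both of which damage myelin before osmication.

Submit all 24 together in full, sealed vials, cool but not touching ice packs, so osmication and embedding can run as one batch. Spread the experimental groups across collection days so that storage time cannot bias the comparison.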